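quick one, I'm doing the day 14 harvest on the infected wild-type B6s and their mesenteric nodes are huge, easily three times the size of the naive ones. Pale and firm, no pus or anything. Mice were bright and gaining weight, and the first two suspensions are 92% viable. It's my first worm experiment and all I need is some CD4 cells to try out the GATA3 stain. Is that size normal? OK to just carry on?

Yes, that's normal, so carry on. Mesenteric nodes commonly reach three or more times their naive size two weeks into a gut worm infection, as lymphocytes are recruited and proliferate. Pale, firm nodes from bright mice are what you'd expect, and 92% viability is good.

Keep the suspensions cold, filter them and count each one, since yields will be much higher than from naive mice. Stain 1 to 2 million cells per well with a fixable viability dye in protein-free PBS, then Fc block and surface stain for CD3, CD4 and ideally CD44.

GATA3 is nuclear, so use a Foxp3 or transcription factor fixation kit. Fix for 30 to 60 minutes, then stain for 45 to 60 minutes in permeabilisation buffer. You don't need to restimulate. If the harvest runs late, fix today, wash, and leave the cells in the fridge in the dark to finish tomorrow.

Take a naive sample and a GATA3 fluorescence-minus-one control through alongside them. Resting CD4 cells express a little GATA3, so look for a distinctly brighter population among the CD44-high cells that is scarce in the naive mice. It will be a minority of total CD4 cells. With so many spare cells, today is also a good chance to titrate the antibody over four or five twofold dilutions.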